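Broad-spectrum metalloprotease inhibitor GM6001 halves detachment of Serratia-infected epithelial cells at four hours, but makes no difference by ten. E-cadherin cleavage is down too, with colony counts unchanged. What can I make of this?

Your results suggest that a metalloprotease speeds up early detachment, plausibly by cutting junctions, and the unchanged counts argue against an antibacterial effect. They don't yet show whose protease it is, or that E-cadherin cleavage causes detachment, since cells must also lose their grip on the matrix.

There are two main candidates. Host ADAM10 can cleave E-cadherin after calcium enters through the Serratia pore-forming toxin ShlA. Serratia also secretes its own metalloproteases, notably serralysin, which GM6001 may inhibit.

For the lost effect at ten hours, I'd consider these explanations in order.

1. The cells die anyway. ShlA can lyse them regardless of protease activity, particularly as bacteria multiply. Image with propidium iodide every hour or two. If treated cells stay attached longer but turn positive on schedule, the drug preserves adhesion without preventing death.

2. The assay has saturated. If both groups are almost fully detached, even a sustained halving of the rate could be hidden. Repeat at a five- to tenfold lower MOI and compare the time to 50% detachment.

3. Inhibition becomes incomplete as protease accumulates. Blot E-cadherin at ten hours, including floating cells. If cleavage has returned, try a second dose at four hours. If it is still suppressed, late detachment is happening by another route.

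I'd run that time course first, with 10 to 25 µM GM6001, matched DMSO and uninfected controls, and add an arm with the ADAM10-selective inhibitor GI254023X at about 5 µM. Keep washes identical, because loosened cells come off easily. Matching protection would favour ADAM10, which you can confirm by knockdown.

Alongside it, put filtered bacterial supernatant on uninfected cells, with and without GM6001. ShlA loses activity quickly in supernatant, so detachment blocked by GM6001 but not GI254023X would favour a bacterial protease. If the results are mixed, shlA and serralysin mutants are the cleanest way to separate the contributions.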